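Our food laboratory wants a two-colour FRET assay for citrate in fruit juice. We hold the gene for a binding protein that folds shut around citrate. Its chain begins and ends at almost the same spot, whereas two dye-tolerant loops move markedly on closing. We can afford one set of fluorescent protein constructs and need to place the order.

1. Order fusions to both ends of the intact protein. Nearby ends can signal, probably through fluorophore rotation, whereas loops that accept dyes may be disabled by whole proteins.
2. Combine all native and circularly permuted donors and acceptors, because each pairing samples a different, unpredictable orientation.
3. Compare spectra with and without citrate at matched pH. Keep clones whose two peaks reproducibly move oppositely, since that indicates changing FRET.
4. If none responds, try exposed loops away from the pocket, because the evidence favouring termini comes from few proteins.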